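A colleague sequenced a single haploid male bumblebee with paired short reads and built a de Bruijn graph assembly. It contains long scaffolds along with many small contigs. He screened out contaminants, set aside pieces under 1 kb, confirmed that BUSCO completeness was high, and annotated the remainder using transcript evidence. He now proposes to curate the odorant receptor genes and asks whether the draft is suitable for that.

His plan is sound, and he should proceed. A mass of small contigs is worrying when the reads come from a diploid with roughly 1% heterozygosity or more. There, the two alleles can assemble separately, inflating the draft while real sequence goes missing, and a length filter hides the failure.

This DNA came from one haploid male. He carries one allele at each locus, so there is no second haplotype to separate. Comparing apparent heterozygosity across a series of reassemblies to look for split alleles would serve no purpose. The small pieces more likely reflect repeats or patches of low coverage, and setting them aside for annotation is ordinary practice.

The receptors need only the usual curation. He should search the scaffolds with known bee receptor proteins, correct the models using transcripts, and search the excluded contigs for missing exons. Similar tandem copies can be hard to resolve with short reads in any genome, so he should flag models beside gaps and report complete genes, partial genes, and pseudogenes separately.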